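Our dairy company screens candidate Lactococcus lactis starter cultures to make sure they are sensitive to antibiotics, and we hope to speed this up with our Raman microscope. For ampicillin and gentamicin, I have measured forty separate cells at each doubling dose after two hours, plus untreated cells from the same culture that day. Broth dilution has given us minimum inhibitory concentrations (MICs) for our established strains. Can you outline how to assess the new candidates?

Plan for the possibility that sensitive cells will not all change alike. In E. coli near the MIC, some antibiotics shift the balance of nucleic-acid and protein signals upwards in some cells and downwards in others, while the remainder resemble controls. Pooling the spectra erases much of that evidence, which could make you reject a sensitive starter. Linear classifiers have trouble too, as unaffected cells sit between the two kinds of responder. Whether Lactococcus does this needs checking, so the plan includes that check.

1. Prepare background-corrected, normalised spectra covering 650–1750 cm⁻¹. Average only the untreated cells of each strain and day, and subtract that average from each corresponding treated and untreated cell.

2. Examine the established strains by principal component analysis of these differences. In the score histograms, see whether treated cells extend beyond the controls on both sides. Preserve both extremes.

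3. Make a separate training set for each antibiotic from sensitive strains. Untreated cells are "no effect", and cells given inhibitory doses are "effect", however normal some appear. Save subinhibitory doses and resistant strains as challenges.

4. Fit a support vector machine to whole difference spectra. Use the radial kernel, K(a,b) = exp(−γ‖a−b‖²), which can enclose the central group. Optimise γ and the cost inside the training folds.

5. Predict each candidate cell separately and count the votes per dose. Draw smaller subsets of both treated and untreated cells to find how many you need.

6. Provisionally pass a candidate when "effect" wins at your sensitivity cut-off. The dose where the winner changes approximates its MIC, with erratic voting likely one step lower.

7. Validate against broth dilution, leaving out complete days and strains, and verify that resistant cultures give "no effect" below their MICs. Run an averaged analysis on those same splits. If a drug moves your cells in only one direction, that simpler analysis may be enough.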